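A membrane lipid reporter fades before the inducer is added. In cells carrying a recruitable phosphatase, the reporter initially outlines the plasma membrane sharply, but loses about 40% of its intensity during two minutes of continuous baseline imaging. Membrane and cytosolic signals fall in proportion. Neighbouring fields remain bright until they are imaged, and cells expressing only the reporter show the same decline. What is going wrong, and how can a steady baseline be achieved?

This is photobleaching. Only illuminated fields fade, the decline occurs without the phosphatase, and membrane and cytosol dim together. Real lipid loss would release reporter from the membrane and brighten the cytosol.

Stop imaging continuously. Start with one frame every 5 to 10 seconds, exposures of 50 to 100 ms, and about a quarter of the present excitation power, making sure the light is off between frames. If depletion proves too fast for that, sample every 1 to 2 seconds just around inducer addition. Find and focus cells using transmitted light, and image the phosphatase channel sparingly, since its excitation may also bleach the reporter.

Recover signal with a high numerical aperture objective, 2 by 2 binning and medium without phenol red. On a confocal, open the pinhole to 1.5 to 2 Airy units and reduce zoom and averaging. Test the settings on a fresh field of reporter-only cells for the full length of the experiment, aiming for less than about 5% loss.

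For analysis, subtract background and plot the membrane to cytosol ratio, normalised to a one to two minute baseline. Proportional bleaching largely cancels in this ratio, so existing recordings may still be usable, although that much light can also stress cells. Include a vehicle run with identical illumination to check that the ratio stays flat.

If fading persists at the lowest usable exposure, switch to a brighter, more photostable tag or a spinning disk microscope. A small remaining decline can be corrected using the bleaching curve from matched reporter-only cells.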